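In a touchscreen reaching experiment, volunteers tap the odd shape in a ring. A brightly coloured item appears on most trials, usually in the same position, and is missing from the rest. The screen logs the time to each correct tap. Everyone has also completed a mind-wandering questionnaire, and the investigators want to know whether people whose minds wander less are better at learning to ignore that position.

Let someone's time without a distractor be B. A distractor adds a capture cost C, and learning removes a fraction f of it at the usual position:

Rare = B + C.

Frequent = B + C(1 − f).

The obvious learning score is therefore S = rare − frequent = fC. Even among identical learners, S would track anything related to distractibility. Only the distractor-free trials supply B and so reveal C.

Both differences contain the rare mean, so compute them from separate rare trials to avoid shared noise. Regressing both S and the questionnaire score Y on C, then correlating the residuals, gives

(rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Report this beside rSY, with intervals. Noise in C leaves some confounding.

Next, reliability depends on products of deviations, which a few extreme people can dominate. Plot odd-trial against even-trial S, flag squared minimum covariance determinant distances above 13.8, and recompute reliability and correlations without those people. Credit learning only if the association survives adjustment and exclusion. Evidence for reaching is thin, so judge by your own estimates.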